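How can a broken receptor seem to bind its partner? When receptors are held on agarose beads, the growth factor FGF1 can attach directly to the beads. Nobody knows why, but it is released along with the properly bound protein and counted with it.

Something comparable troubles measurements of protein entry into nuclei. In opened cells, the added protein adheres to cytoplasmic debris and resists washing, so nuclei look less enriched. A trace of detergent suppresses this. Both experiments contain an unintended binding site in a supposed bystander.

**Exercise.**

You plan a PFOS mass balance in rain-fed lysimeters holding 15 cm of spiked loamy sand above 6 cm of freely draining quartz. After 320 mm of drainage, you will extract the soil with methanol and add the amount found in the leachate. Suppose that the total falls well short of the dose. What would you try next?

**Solution.** Look for a bystander that contacts the solution, because extensive surfaces can accumulate dilute molecules without any specific affinity. The quartz matches the beads and debris, except that its share goes uncounted. Leaching is therefore understated, and the methanol extraction may be unfairly blamed. Detergent is no answer here, since it could change transport through the soil itself.

Drained sand stores PFOS at air-water interfaces, so strongly that crossing one centimetre takes approximately 65 mm of drainage. The true value may differ severalfold, but six centimetres would need about 390 mm, more than you will collect.

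First extract the quartz together with its pore water, which should narrow the gap. For the repeat, drop the bed or use minimal coarse gravel, sized for a delay under 32 mm. Verify it against a conservative tracer at slow, unsaturated flow, since a generous flush can give falsely reassuring recovery.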